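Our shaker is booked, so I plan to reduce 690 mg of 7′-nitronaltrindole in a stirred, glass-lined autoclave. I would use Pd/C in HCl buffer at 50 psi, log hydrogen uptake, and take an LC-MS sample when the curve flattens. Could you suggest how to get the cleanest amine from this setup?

Remove the HCl. This hydrogenation gives some monochlorinated amine, which you should expect in your autoclave too, however normal the uptake looks. Acetic acid should prevent it, provided LC-MS confirms no 3:1 pair at m/z 464/466.

Raney nickel with hydrazine gives clean product faster and more cheaply. In a hood, combine your substrate with 30 mL of ethanol, add 2 teaspoons of wet nickel portionwise, then drip in 561 μL of hydrazine, which is toxic. Stir under vented nitrogen for 1 hour at room temperature. Filter, keeping the pyrophoric cake wet. I would take this route.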